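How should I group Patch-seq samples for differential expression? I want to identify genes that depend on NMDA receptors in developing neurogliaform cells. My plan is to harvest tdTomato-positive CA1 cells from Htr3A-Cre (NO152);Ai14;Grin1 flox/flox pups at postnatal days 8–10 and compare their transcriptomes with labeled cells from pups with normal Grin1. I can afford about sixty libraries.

Group them by measured NMDA current. Only around a quarter of those red mutant cells lose it completely at their synapses, and around half keep NMDA/AMPA ratios above 1, so a genotype comparison will dilute expression changes. Before harvesting, block inhibition and stimulate stratum lacunosum-moleculare at constant strength. Record the AMPA peak at −70 mV, then the NMDA peak at +50 mV in 5 μM DNQX. Patch twice as many mutant cells, and contrast those below 1 with escapers above 1, reporter-negative neurogliaform cells and wild-type cells, all recorded identically.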